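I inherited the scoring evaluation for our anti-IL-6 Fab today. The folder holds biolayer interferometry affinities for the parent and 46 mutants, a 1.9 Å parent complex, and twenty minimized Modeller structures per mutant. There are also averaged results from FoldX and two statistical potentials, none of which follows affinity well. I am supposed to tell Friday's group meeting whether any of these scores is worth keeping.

What catches my eye is that every model came from one program. All three scores could be failing on the same flawed coordinates. The sharp template doesn't rule that out, and neither does having twenty models, since a mistake present in all twenty survives in the mean. FoldX's repair won't move a misplaced backbone either.

So I need a matching Rosetta set: twenty models per sequence, parent included, with the same template and minimization. I'll reserve some mutants, rerun each score with its normal preparation, and correlate the averages with RT ln Kd. I'll also check that the correlations level off as I add models. Then I'll compare builder and score pairs by resampling mutants, and test the best on the reserved ones.

FoldX's correlation might as much as double, but that hasn't been established across antibodies, so I won't promise it. If the rebuild isn't finished by Friday, all I can report is that these scores do poorly on our Modeller structures.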